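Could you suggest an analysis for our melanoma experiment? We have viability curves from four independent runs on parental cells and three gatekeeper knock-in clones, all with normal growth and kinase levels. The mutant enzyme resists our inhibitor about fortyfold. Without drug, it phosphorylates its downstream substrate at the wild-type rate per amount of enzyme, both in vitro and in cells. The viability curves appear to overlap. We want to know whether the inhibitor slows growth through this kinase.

These curves separate when protecting the kinase protects growth. That logic can fail if the mutation weakens the enzyme and cells lean on a backup that the drug also inhibits. Your mutant phosphorylates its substrate normally, so there is no shortfall to cover, and the standard comparison applies.

Calculate R = EC50(mutant)/EC50(parental) for each clone within each run. Average the logs across runs and back-transform the mean and confidence limits. If the intervals sit tightly around one, conclude that something other than inhibition of this kinase dominates the growth effect at these doses.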